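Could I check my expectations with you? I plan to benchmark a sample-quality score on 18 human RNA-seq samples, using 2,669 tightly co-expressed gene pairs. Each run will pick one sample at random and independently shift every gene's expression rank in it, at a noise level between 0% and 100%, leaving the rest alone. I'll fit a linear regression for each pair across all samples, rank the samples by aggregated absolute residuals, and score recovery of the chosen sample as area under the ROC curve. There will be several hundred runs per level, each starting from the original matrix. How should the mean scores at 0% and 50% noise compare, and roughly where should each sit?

The signal begins as a displacement of each gene in one sample. At 0% noise nothing moves, so every run gives the same residual ranking. Some samples will naturally fit worse than others, but the chosen sample is random and equally likely to occupy any of the 18 positions. Its expected AUROC is therefore 0.5.

At 50% noise, genes move by several rank positions. Partners move independently, so the sample usually leaves the line describing their relationship. Some displacement is lost when both happen to move together, or when a gene reaches the end of the ranking, but much of it survives.

The regression then absorbs a further part, because the altered sample helps fit the line. Average leverage with 18 samples and two parameters is 2/18, or about 0.11, so most of the displacement remains in that sample's residual. Absolute residuals cannot cancel, and summing over 2,669 pairs makes the excess consistent, even with some genes shared between pairs. Only a sample that was already strongly discordant is likely to compete.

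At the final step, one positive against 17 negatives might seem to flatter the score. However, AUROC here is simply the fraction of untouched samples ranked below the chosen one, and its chance value remains 0.5 regardless of class balance. Imbalance affects measures such as accuracy and precision, but causes no inflation here.

The mean at 50% should therefore be far above the mean at 0%. Expect about 0.50 at 0%, within roughly 0.03 over several hundred runs, although individual runs will span 0 to 1. At 50%, a rough expectation is 0.9 to 1.0, probably near the top if the pairs are tightly correlated in these samples.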